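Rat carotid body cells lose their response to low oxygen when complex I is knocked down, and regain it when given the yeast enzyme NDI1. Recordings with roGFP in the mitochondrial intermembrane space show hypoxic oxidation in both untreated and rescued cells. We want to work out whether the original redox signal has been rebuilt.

Measure in the matrix, which NDI1 faces. To see why, assume steady removal of reactive oxygen species (ROS). Hypoxia cuts production by matrix dehydrogenases by D, while accumulating reduced ubiquinone probably stalls NDI1, adding a leak L. The net change is L − D: negative without the leak, positive once L exceeds D. Escaping peroxide could oxidize the intermembrane probe, so matching traces there cannot establish matching sources.

Therefore compare ΔR = R(hypoxia) − R(baseline) between groups, using matrix roGFP's background-subtracted R = F400/F484. Opposite signs indicate altered signaling. This reasoning rests on limited mouse evidence, so check both signs in rats.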